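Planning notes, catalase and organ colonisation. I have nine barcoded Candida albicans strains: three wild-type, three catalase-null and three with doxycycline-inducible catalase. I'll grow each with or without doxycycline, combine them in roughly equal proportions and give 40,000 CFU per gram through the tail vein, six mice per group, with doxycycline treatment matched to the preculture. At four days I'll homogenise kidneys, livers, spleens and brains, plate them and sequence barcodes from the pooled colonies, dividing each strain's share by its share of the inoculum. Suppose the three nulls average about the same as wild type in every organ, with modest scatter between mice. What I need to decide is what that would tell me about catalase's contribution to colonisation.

Let's put numbers on whether catalase-producing cells could shelter the nulls. A 20 g mouse receives 800,000 CFU, about 90,000 per strain. If a few percent seed the kidneys, we have roughly 10,000 to 30,000 founders in 0.3 mL, around 200 to 300 micrometres apart. Catalase is intracellular, and even a perfect peroxide sink of radius 3 micrometres lowers the concentration at that distance by only about 1%. Growing foci are larger sinks, but they are mostly clonal, and host tissue already clears peroxide. The oxidative attack also happens inside phagosomes or at neutrophil contacts, where distant cells cannot help. Rescue would need most nulls intimately mixed with producers, which is unlikely.

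Could a seeding bottleneck hide a defect? Even 1,000 founders in an organ gives about 100 per strain, or roughly 10% sampling noise. Three concordant barcodes and modest scatter argue against anything severe, provided we pool plenty of colonies.

So we would conclude that catalase makes little or no contribution to competitive colonisation of these four organs at four days, at this intravenous dose. Small effects, other infection routes and later persistence remain untested, but sheltering is a poor reason to doubt the result.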